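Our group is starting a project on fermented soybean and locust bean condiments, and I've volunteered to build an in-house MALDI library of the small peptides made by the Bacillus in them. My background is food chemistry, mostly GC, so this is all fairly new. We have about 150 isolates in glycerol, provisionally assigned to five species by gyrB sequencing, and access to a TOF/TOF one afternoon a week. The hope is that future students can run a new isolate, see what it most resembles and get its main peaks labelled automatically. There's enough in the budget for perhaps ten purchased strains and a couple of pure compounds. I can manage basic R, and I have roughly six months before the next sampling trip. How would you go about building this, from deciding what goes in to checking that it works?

I'd build two linked resources: replicate fingerprints for matching isolates, and a curated mass list for labelling peaks. Peptide profiles don't always follow species, so also collect protein spectra at 2 to 20 kDa. Try IDBac, which handles both, before writing your own MALDIquant pipeline.

Buy the five type strains, a few confirmed producers such as B. velezensis FZB42, and B. subtilis 168 as a lipopeptide negative. Surfactin and iturin A are useful standards. Some type strains, including those of B. licheniformis and B. pumilus, can lack their signature lipopeptide despite carrying its genes, so base expected peaks on several measured isolates per species.

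Spend month one fixing the method on a dozen strains. Start with tryptic soy agar at 30 C for 24 and 48 hours, extract colonies in 70% acetonitrile with 0.1% TFA, and spot 1:1 with 10 mg/mL CHCA. Acquire m/z 700 to 4000 in positive reflector mode. Compare broth supernatants too, since bacillibactin appears mainly there, while pumilacidins stay mainly on cells.

Over the next three months, run three independent cultures per isolate in duplicate spots, roughly 100 spots weekly. Randomise batches, include calibrant, medium blank and a known producer, and freeze spare extracts.

In month five, annotate using Norine, the literature and MS/MS. Group homologues 14 Da apart and sodium and potassium adducts, 22 and 38 Da above the protonated ion. Mark labels as confirmed, probable or unknown.

Finally, have a colleague regrow 25 isolates blind, including species outside the library. Exclude each isolate's own entries when scoring, and set a threshold below which the answer is "no match".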